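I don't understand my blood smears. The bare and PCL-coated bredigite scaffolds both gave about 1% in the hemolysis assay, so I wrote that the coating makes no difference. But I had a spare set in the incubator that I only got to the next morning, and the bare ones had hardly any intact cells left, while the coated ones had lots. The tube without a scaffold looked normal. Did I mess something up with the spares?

Probably not. Your normal scaffold-free tube suggests a real effect that the short assay missed. Bredigite keeps releasing ions and raising the pH as it dissolves, which may lyse cells overnight, and PCL probably slows that process. Both scaffolds can therefore pass early yet differ widely by morning. Change your conclusion to "no difference at the assay time point."

To confirm it, run separate bare, coated and scaffold-free tubes in triplicate at 1, 4, 8 and 24 hours, measuring pH and hemolysis. Give each time its own water-lysed control and cell-free scaffold blanks. Report all times and judge the coating at 24 hours, though closed tubes probably exaggerate the damage expected in vivo. Add overnight extracts with and without neutralization: if neutralizing protects the cells, alkalinity is a cause.

If you still have the spares, spin them and check the pH. Red or brown supernatant confirms lysis, while a clear one suggests the cells or their hemoglobin stuck inside the bare scaffolds. Keep making smears, since alkali and adsorption can make absorbance underestimate the damage.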